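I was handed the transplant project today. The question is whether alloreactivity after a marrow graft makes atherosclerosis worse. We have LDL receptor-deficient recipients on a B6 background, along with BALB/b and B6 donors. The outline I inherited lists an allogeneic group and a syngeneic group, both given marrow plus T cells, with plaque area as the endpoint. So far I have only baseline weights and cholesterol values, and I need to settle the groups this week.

What would I conclude if the allogeneic mice had less plaque? I would be tempted to call alloreactivity protective, yet I would also have given them the blood system of a resistant strain. That inheritance seems able to outweigh real harm from T cells, so the outline cannot answer my question.

I need to hold the donor fixed. My main comparison will be BALB/b marrow plus T cells against BALB/b marrow alone, which causes little graft-versus-host disease. I will run the equivalent B6 pair alongside, purely to see whether extra T cells matter without a mismatch.

Within each donor, I will subtract the marrow-only mean plaque area from the mean with T cells, then test the donor-by-T-cell interaction. I expect an increase only with BALB/b.

I should keep disease mild and collect root and whole-aorta plaque, aortic T cells and lipoproteins. Published results are mixed, so I will pilot this in our colony. Even a clear increase will not tell me that allogeneic transplantation is worse overall.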